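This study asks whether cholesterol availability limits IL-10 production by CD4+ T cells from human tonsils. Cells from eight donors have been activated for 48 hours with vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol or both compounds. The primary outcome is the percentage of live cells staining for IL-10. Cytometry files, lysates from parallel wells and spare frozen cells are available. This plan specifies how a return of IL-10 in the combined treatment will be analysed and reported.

A return of IL-10 can be produced in more than one way. Cholesterol may replace the end product while 25-HC continues to repress its synthesis, or it may undo the repression and restore SREBP-2 target expression. Staining looks alike in both cases, so the primary outcome will be interpreted only after the state of the pathway in the combined arm is known.

The deciding analysis will be qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 in all four arms. We will define ΔCt as target Ct less reference Ct, and express 2^(−ΔCt) as a ratio to the donor's own vehicle arm. After confirming repression by 25-HC, we will compare the combined arm with each other arm within donors.

If IL-10 recovers under continued repression, we will report probable bypass. If the transcripts also recover, we will state that cholesterol counteracted 25-HC and that IL-10 tracked expression of the biosynthesis pathway. In that event we will not choose among cholesterol provision, resumption of synthesis and neutralisation of 25-HC, or exclude intermediates, however complete the rescue.

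Spare cells will serve three supporting analyses. Atorvastatin will be titrated around 5 µM in the presence and absence of 250 µM mevalonate, and reversible suppression will count as support for a pathway requirement. Failure of mevalonate to reverse 25-HC would not count against this, since the oxysterol also represses downstream enzymes. Side branches will be assessed by comparing prenyltransferase inhibitors with statin, and by adding farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol to statin cultures. Finally, cellular cholesterol will be measured, including under 25-HC, and depletion will be claimed only if it falls.

The report will note that total cholesterol does not describe individual membrane pools, that serum lipids may contribute, and that flux remains untested without isotope tracing. Because transcript recovery is unexplained, any change of formulation, cell population or duration will trigger a new four-arm qPCR comparison.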